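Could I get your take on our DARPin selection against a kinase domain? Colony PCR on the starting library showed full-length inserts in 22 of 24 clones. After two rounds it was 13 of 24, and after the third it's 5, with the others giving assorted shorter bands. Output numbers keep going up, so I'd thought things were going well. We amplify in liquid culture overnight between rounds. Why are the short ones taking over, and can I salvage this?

The short clones are most likely outgrowing the rest. Deleted constructs burden the cells less, and overnight liquid culture compounds that advantage every round. DARPin repeats can also recombine, generating more. Rising output can simply reflect more input or stickier phage, so compare recovery against a no-target control.

It's probably salvageable. First, screen 96 or 192 clones from rounds 2 and 3 by PCR and test the full-length ones by ELISA with and without kinase, since you may already have binders. Sequence a few short ones too. Clean losses of about 100 bp per repeat suggest recombination or shorter library members, which might really bind, while frameshifts and empty vectors point to growth advantage.

To resume selection, amplify the inserts from the round 1 or 2 pool with about 15 to 20 PCR cycles, gel-purify the full-length band and reclone into fresh vector. Aim for at least ten times as many transformants as that round's output.

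From then on, grow outputs on large plates at 30°C with 2% glucose, assuming a lac promoter, and keep phage production to about five or six hours. Do only one or two more rounds, checking 24 clones each time.

If full-length clones don't bind and recovery matches the control, selection is too weak to oppose growth bias. Check that the kinase is folded, then restart with biotinylated target in solution.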